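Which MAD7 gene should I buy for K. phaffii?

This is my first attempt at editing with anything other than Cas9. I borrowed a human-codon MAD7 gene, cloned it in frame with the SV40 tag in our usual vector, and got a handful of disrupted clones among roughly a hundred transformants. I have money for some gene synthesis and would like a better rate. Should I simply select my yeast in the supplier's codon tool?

Change the nuclear localization signal before buying a recoded gene. In K. phaffii, replacing C-terminal SV40 with one copy of the host's Set7 signal can raise MAD7 disruption more than tenfold, even though Cas9 manages well with SV40. Host codon optimization can instead abolish editing and leave few transformants.

Signal and coding sequence interact, so spend any remaining money on another human-codon version and test each gene with both signals. The evidence is limited, so check for yourself by scoring 40–70 random transformants per construct with the same guide and recording colony yields.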